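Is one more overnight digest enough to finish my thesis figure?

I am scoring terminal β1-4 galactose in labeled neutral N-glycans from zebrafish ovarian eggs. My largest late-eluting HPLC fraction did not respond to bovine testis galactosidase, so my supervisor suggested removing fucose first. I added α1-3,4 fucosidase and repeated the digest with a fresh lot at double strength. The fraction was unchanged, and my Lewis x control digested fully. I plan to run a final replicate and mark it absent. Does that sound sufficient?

Another replicate would share the same blind spot. Fucosidase rescues ordinary Lewis x, but zebrafish can add a further β1-4 galactose onto the Lewis x galactose. That addition blocks the fucosidase and is itself resistant to bovine galactosidase. Surviving both enzymes is thus a reason to suspect terminal galactose, even with a perfect control.

Spend the remaining sample on LC-MS instead. Look for more hexoses than three core mannoses plus one galactose per antenna would explain. Then fragment those ions and look for Hex2HexNAc1dHex1, since mannose or branching can distort the count. Neither result proves linkage.

For that, try a β1-4-specific galactosidase on an authentic Galβ1-4Gal glycan first. The *Streptococcus pneumoniae* enzyme is a candidate, but do not assume it works. If it does, treat your fraction with it, then fucosidase, then galactosidase, tracking each loss against inactive-enzyme controls. Otherwise, you need comparison with authentic standards or methylation analysis and NMR.

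If the deadline comes first, label the fraction "resistant, unresolved." Reserve "absent" for fractions in which every peak has been ruled out.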